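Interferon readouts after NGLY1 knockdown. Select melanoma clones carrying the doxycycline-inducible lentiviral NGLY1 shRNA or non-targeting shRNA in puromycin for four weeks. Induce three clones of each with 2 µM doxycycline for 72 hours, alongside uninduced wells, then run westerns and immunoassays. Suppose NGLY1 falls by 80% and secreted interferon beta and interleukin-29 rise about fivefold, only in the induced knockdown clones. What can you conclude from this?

The uninduced wells control for each clone's integration site and selection history, while the induced non-targeting clones control for doxycycline and hairpin expression. A response confined to three induced knockdown clones is therefore hard to attribute to clonal variation or to the induction system alone.

The hairpins still differ in sequence, and RNA can provoke interferon independently of its intended target. Generic double-stranded RNA sensing should also appear with the non-targeting hairpin, assuming a matched backbone and expression, and short hairpins processed from an integrated vector are usually weak triggers. A sequence-specific effect would not cancel, however, and all three clones would share it. To explain the result, this particular sequence would have to activate a sensor or silence a regulator strongly enough to raise both interferons fivefold. That is possible, but less likely than an effect of the verified depletion, since NGLY1 loss impairs mitochondrial quality control and can activate cytosolic nucleic acid sensing.

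Doxycycline also need not cancel perfectly. At 2 µM, or about 1 µg/ml, it can partly inhibit mitochondrial translation, which depleted cells might tolerate less well. With no response in the treated controls, this would at most be an enhancement of a knockdown-dependent effect. It could alter the magnitude without removing the dependence.

The data show that inducing this hairpin lowers NGLY1 and increases secretion of both a type I and a type III interferon, most probably because of NGLY1 loss. The fivefold figure applies to these conditions and does not identify the sensing pathway. Because only one targeting sequence was used, a firm gene-specific claim needs rescue with hairpin-resistant NGLY1 or an independent knockdown, ideally one that needs no doxycycline.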